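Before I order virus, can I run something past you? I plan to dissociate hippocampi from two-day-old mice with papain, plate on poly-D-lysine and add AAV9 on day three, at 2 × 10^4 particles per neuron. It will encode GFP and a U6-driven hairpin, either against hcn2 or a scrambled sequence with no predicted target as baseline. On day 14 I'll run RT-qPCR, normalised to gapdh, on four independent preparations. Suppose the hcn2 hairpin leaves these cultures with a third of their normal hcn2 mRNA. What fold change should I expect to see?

Your assay reports hcn2 template relative to gapdh across the whole well, divided by the same ratio in scrambled cultures. Glia and untransduced neurons contribute, but your assumed third already describes the whole culture, so there is no further dilution to apply.

The main thing that could shift the number is the baseline, since scrambled cultures are not quite normal cultures. Virus, GFP and a U6 hairpin can stress neurons. To turn your threefold reduction into a twofold one, though, the scrambled vector would have to lower hcn2 relative to gapdh by a third on its own. Your dose is ordinary for AAV in primary neurons, exposure lasts only eleven days, and both arms share the vector burden, so I would expect a much smaller effect. An untransduced well from each preparation would confirm that.

You could also get signal from something other than intact message, such as genomic DNA or lingering cleavage fragments. The vector's short hairpin will not supply an ordinary hcn2 amplicon, and cleaved mRNA is usually cleared quickly. Background would have to be a sizeable fraction of the remaining signal to matter, which is unlikely with DNase treatment, intron-spanning primers and a clean no-RT control. If the hairpin did nothing, you should see a ratio near one, well separated from the effect you are proposing.

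So expect a fold change of about 0.33 relative to scrambled, meaning a threefold reduction or 67% knock-down. With amplification efficiency near 100%, that is a ΔΔCt of about +1.6 cycles, or a log2 fold change of −1.6. Individual preparations might fall roughly between 0.25 and 0.45, each compared with its own scrambled control. I see no reason to change the design before you order.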